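To time chromosome separation in yeast meiosis, people watch for release of the protein Cdc14. I read that in mutants lacking the checkpoint protein Mad2, release often comes a stage early, for unknown reasons, so separation is called too soon. A signal's meaning evidently depends on where it was validated.

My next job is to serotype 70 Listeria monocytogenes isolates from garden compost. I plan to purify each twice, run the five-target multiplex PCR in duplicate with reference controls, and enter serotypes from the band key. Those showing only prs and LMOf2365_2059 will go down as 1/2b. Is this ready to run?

I too would be trusting a proxy among subjects it may never have been tested on, where other things can give the same signal. My bands correspond to Cdc14, and unfamiliar clones to the mutants, so I could overcount 1/2b.

Here the explanation is known. That pattern also comes from a 4b clone lacking LMOf2365_1900, and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, though for compost I only suspect them. Duplicates will just report the same genes twice. The plan needs another step: I'll hold each 1/2b call until core-genome clustering with serotyped references, or full O and H serology, confirms it.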